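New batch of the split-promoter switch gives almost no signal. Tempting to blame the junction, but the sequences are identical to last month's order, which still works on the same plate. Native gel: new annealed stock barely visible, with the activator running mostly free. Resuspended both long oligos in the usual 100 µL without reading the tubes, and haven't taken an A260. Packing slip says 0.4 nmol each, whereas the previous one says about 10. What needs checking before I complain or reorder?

Check the concentration first, because you have probably used 25 times less of each long oligo than you intended. In 100 µL, 0.4 nmol gives 4 µM, whereas last month's 10 nmol gave about 100 µM. That explains the faint complex, the free activator and the weak signal without implicating the junction.

1. Read the tubes and specification sheets. Confirm that 0.4 nmol is the delivered amount, and that the slip isn't quoting a guaranteed minimum or different units.

2. Take an A260 of each new stock, with the old ones alongside, and use the supplier's extinction coefficients. For a 100-mer, 4 µM is roughly 130 ng/µL, easily measured undiluted on a microvolume instrument. If it reads well below the expected value, warm to 50 °C for a few minutes, vortex, spin and remeasure in case the pellet never fully dissolved.

3. Compare the two orders for synthesis scale and purification. A smaller scale or added PAGE purification could easily account for the difference, since long oligos often have poor recovery.

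4. Anneal again using the measured concentrations and your usual strand ratios. For 50 µL at 1 µM, use 12.5 µL of each 4 µM stock, which leaves room for activator and buffer. Start fresh, since the existing mix has a large activator excess.

5. Run old and new complexes at equal concentrations on a native gel and on the same plate. If they match, you're done. If the new one still fails, run the individual strands on a urea gel to look for truncation, and pair each new long strand with its old partner to find the culprit.

Complain if the yield is below the guarantee for what you ordered, or if a strand is demonstrably bad. Otherwise, you may not need to reorder yet, since 0.4 nmol is nominally 320 reactions of 25 µL at 50 nM. Relabel the tubes now so that nobody else assumes 100 µM.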